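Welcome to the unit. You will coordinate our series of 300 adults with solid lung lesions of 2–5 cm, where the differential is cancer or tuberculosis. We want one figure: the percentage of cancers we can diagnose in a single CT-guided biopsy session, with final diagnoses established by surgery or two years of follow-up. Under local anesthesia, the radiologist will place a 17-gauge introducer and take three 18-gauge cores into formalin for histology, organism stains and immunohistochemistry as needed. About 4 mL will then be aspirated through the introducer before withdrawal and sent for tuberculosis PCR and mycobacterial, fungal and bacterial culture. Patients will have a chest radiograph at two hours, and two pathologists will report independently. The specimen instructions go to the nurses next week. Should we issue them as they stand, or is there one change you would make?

Our figure depends on how many patients with cancer leave one session with a diagnosis, so let us follow the specimens. Formalin kills organisms, but the aspirate provides unfixed material for culture, and fixed cores suit histology and immunohistochemistry. Three 18-gauge cores are reasonable for lesions this size. Surgery or two years of follow-up should reveal the cancers we miss, and independent pathologists limit reading error. The radiograph is a routine safety check and does not affect the count.

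What about a patient whose cancer is confirmed later but whose cores were negative? Lesions of 2 to 5 cm can contain necrosis, fibrosis or surrounding inflammation, and three cores through one introducer sample much the same track. A second pathologist cannot find cells that are absent from the slides. The aspirate is collected differently, drawing loose cells and fragments from the tissue the needle has just disrupted, so it may contain tumor when the cores do not. As written, all of it goes to tests that cannot recognize cancer. We could therefore collect diagnostic cells during the session and still record a miss.

Would sharing it cost too much? The aspirate is our only culture specimen, and tuberculosis is a real alternative, so microbiology must keep an adequate portion. With about 4 mL, there should usually be enough for both, although a smaller inoculum could lose some sensitivity. The sample may be mostly blood and the gain modest, but it requires no further puncture, and we cannot recover it afterward.

I would make one change before issuing the instructions: divide the aspirate, sending about half for cytology with a cell block and counting a definite malignant result toward the single-session figure. The nurses should put the microbiology portion into a sterile container without fixative first, at a minimum volume agreed with the laboratory. I am fairly confident this is worthwhile, though I cannot predict how many diagnoses it will add.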